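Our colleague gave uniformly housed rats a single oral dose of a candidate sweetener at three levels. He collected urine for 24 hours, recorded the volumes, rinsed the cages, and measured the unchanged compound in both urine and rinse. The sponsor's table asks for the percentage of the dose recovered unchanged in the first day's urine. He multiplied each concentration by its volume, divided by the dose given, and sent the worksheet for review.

Keep the calculation and complete the table from the amounts. Multiplying by volume deserves scrutiny when the purpose is to choose a marker that correlates with dose. In rats kept alike and sampled for a full day, it can add collection error while removing little dilution, so concentration may track dose better.

This table, however, asks for a percentage of the dose recovered. That is a ratio of two amounts, and concentration alone cannot supply it. No comparison of R² values would change the choice.

For each rat, calculate percentage recovered = 100 × urine concentration × urine volume ÷ administered amount. Use matching mass units, and if the dose was recorded in mg/kg, multiply it by that animal's weight at dosing. Calculate the amount in the rinse from its own concentration and volume, and state whether it is listed separately or included in urinary recovery. Flag any known spills, because lost urine lowers the estimate. He can then report the mean and standard deviation for each dose group as planned.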